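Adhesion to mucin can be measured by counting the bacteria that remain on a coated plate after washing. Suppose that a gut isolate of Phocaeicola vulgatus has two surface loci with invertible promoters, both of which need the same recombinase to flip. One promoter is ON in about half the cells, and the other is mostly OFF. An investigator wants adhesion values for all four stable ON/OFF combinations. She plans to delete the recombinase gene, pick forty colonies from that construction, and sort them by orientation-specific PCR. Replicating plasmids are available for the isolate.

The usual approach treats forty knockout colonies as forty samples of the wild-type mixture. Its flaw is that deletion stops all flipping, so colonies that descend from one frozen cell are copies of a single state. In Bacteroides fragilis YCH46, deleting the recombinase BF2766 can return just one of four combinations, although one promoter is nearly balanced in the parent. Whether P. vulgatus behaves alike is unsettled, but if it does, forty colonies could supply only one of the strains needed.

Begin, therefore, by constructing the deletion several times independently and typing a few mutants from each lineage. Keep them if all four combinations appear. If each lineage is uniform but the lineages differ, screen more lineages for the common combinations.

If all lineages match, or a rare combination is missing, try restarting inversion and then stopping it again. In YCH46 this yields all four combinations from one parent, though it is not known to outperform other routes.

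1. Introduce the recombinase gene into one confirmed deletion mutant on a replicating, nonintegrating plasmid, and grow it under selection.
2. Check by PCR for both orientations of each promoter. If one is absent, try longer passage first.
3. Passage several independent cultures without antibiotic, plate them, and identify antibiotic-sensitive colonies, which should have lost the plasmid.
4. Type about 30 clones. For a missing combination, measure its two orientations' frequencies in those cultures by quantitative PCR and multiply them for a rough frequency, p. A 95% chance of recovery takes ln(0.05)/ln(1 − p) independent clones, or about 30 at 10% and 600 at 0.5%.
5. Restreak, confirm that the plasmid and recombinase gene are absent, and verify that the orientations hold after passage.

If the plasmid persists or a combination never appears, try installing that combination by allelic exchange. Measure transcripts from both loci in each finished strain, and then run the adhesion assay on the verified set.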